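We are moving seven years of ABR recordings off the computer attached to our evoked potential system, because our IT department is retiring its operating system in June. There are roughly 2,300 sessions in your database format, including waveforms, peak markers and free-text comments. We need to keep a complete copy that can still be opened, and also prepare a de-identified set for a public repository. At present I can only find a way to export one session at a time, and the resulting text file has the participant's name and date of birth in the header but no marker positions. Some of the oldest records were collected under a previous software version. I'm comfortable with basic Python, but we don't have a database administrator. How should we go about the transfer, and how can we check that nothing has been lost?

Make a complete backup first, and treat the export as a separate job. With the software closed, copy the database and any waveform folders, and keep two checksummed copies on secure storage. Have IT image the computer as an offline virtual machine, retaining installers and licences, and test that it opens sessions before June.

Send support both software version numbers and ask about batch export including markers, a database schema and dongle requirements. I can't confirm those for your version. Failing that, identify the database engine and read a copy from Python, using sqlite3 or pyodbc if it is SQLite or Access. The last resort is automating single exports with pywinauto, capturing markers separately from reports. Upgrade old records only on a copy.

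Save waveforms as CSV or HDF5, with linked tables for markers, comments, units and acquisition settings.

To verify, reconcile counts of participants, sessions, waveforms and markers by year and version. Then compare about 50 sessions against the original display and text exports, favouring old records and checking polarity, scaling, time zero and marker latencies.

Build the public set from approved fields only, with random IDs, age bands, no dates and no free text. Store the key separately, search files and filenames for participant names, and confirm that consent and ethics approval cover sharing. Keep the old computer until everything passes.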